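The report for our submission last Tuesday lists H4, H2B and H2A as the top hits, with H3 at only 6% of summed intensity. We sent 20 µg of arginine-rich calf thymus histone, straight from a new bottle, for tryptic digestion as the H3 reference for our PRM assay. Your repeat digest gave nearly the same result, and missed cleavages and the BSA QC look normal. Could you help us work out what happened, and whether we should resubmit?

Most likely the bottle really is low in H3. "Arginine-rich" describes amino acid content, and H4 is arginine-rich too. Core histones co-purify, so expect mostly H4, H2A and H2B, though lots may differ. With a matching repeat and normal QC, the digest is fine and I wouldn't resubmit it. Trypsin also cuts H3 into many tiny, poorly detected peptides, so 6% may understate its share.

1. Run 2 µg beside recombinant H3 on a 15% gel. A weak band near 16 kDa, with stronger ones below, confirms the mixture.
2. Submit recombinant H3 as your reference, matching your variant. For absolute quantification, add heavy labelled peptides.
3. Choose peptides from the globular domain, which are less affected by modifications. If you need tail peptides, propionylate before digestion.

Keep the calf material as a retention time check or background matrix, labelled as mixed core histones with its lot number.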